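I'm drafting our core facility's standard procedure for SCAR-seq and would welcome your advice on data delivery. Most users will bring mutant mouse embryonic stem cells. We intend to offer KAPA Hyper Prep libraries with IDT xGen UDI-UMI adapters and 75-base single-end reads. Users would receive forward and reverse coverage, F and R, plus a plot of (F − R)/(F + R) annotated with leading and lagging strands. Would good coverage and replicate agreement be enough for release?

Both checks would pass with your annotations backwards. The workflow you are offering appears to sequence the complement of the nascent strand, so draft the procedure expecting a sign flip, with these requirements.

1. Before launch, process H4K20me2 from MCM2-2A mouse embryonic stem cells through the entire service, with all sign corrections disabled.
2. Compare it with its known leading-strand pattern, which is below zero left of initiation zones and above zero to the right. Retain your formula if they match.
3. If the profile is inverted, first try multiplying by −1 to give (R − F)/(R + F). Verify the control in the files users will actually receive, and limit the change to libraries prepared and processed the same way.
4. State the formula in every delivery note. Tell users when a score is already flipped, because flipping it again undoes the correction.
5. Repeat the control whenever the adapters, kit, read layout or pipeline change.

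Make a correctly oriented control your condition for releasing plots annotated as leading or lagging.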